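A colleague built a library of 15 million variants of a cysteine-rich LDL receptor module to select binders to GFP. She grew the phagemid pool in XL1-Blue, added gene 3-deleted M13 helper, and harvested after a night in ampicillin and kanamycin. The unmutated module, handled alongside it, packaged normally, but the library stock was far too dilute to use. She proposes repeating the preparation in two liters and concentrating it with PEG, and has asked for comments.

Scaling up leaves the production fault in place. Superinfected libraries can fall several logs short of their parent, and PEG concentration may add aggregates. XL1-Blue has F pili, which could let phagemids encoding harmful variants enter other producers, although this explanation has not been established.

I recommend changing the producer. She should purify plasmids from library cells grown without helper. Separately, she should transform F-negative DH5alpha with helper DNA and prepare electrocompetent cells. Electroporating the pool into these should aim for 45 million transformants, keeping roughly 95% of an even library. After outgrowth, the culture needs a night at 32°C in a non-baffled flask with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL.

F-positive cells remain necessary for titering and for recovering each round's output. She should look for at least 10^10 ampicillin-resistant units per mL, with kanamycin-resistant helper units over 1,000-fold lower. Experience with this route covers few scaffolds, so she should sequence the pool before and after packaging. Folding and display need their own checks, whatever the titer.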